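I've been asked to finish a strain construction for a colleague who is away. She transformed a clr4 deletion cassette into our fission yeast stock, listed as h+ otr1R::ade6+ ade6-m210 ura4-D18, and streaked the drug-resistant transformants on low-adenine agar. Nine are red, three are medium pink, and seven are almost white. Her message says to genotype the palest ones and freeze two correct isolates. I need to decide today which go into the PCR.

I should take the seven palest, just as she says. The thing that could have changed my mind is the allele at the endogenous ade6 locus. In an ade6-DN/N strain, a true clr4 deletion is distinctly pink. There I would choose pinks matching a known deletion, and suspect that anything whiter had a chaperone or transcription defect, or had stopped making pigment. But our stock is ade6-m210, in which losing Clr4 gives faint pink to nearly white colonies. Almost white is therefore what a correct transformant should look like.

I'll run the normal PCRs across both cassette junctions and confirm that the clr4 coding region is gone. When I restreak for single colonies, I'll include the parent and a verified clr4∆ with the same reporter and allele. Not every lab sees the same shades, and two extra streaks will check ours. Then I'll freeze two independent isolates that pass the PCRs and stay pale. Nothing here calls for changing her plan.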